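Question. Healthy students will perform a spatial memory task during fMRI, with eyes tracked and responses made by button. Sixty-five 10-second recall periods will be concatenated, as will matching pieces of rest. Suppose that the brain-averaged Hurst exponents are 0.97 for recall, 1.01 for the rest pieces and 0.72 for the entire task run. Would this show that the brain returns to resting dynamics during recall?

Model answer. It is telling that the two similar values share a preparation which the third lacks. Breaking up and reconnecting time series can impose common features on them, so that different states come to look alike.

This pattern is expected of BOLD, in which concatenating short task periods generally lifts the exponent almost to that of segmented rest. One possible explanation is that short fitting scales emphasise haemodynamic smoothness. The apparent return to rest could therefore arise with no change of state.

The conclusion doesn't follow. The 0.72 is no baseline for a spliced value, and the agreement of two global means can conceal large local differences. Prepare the encoding periods identically, with sixty-five 10-second pieces, and fit every condition over the same straight range of small scales. Then test recall against encoding and segmented rest in each region.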